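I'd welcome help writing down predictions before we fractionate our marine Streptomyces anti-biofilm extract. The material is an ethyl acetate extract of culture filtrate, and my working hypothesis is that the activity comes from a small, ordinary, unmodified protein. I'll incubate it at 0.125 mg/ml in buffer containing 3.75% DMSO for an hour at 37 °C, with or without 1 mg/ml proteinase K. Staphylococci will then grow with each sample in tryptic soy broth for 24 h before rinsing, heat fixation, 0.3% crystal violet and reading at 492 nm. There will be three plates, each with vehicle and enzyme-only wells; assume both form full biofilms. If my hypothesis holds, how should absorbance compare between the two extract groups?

The failure your controls would miss is a protein surviving digestion, since an enzyme-only well forms a full biofilm whether or not the protease worked. Streptomyces does make protease inhibitors, and some could enter ethyl acetate. However, 1 mg/ml proteinase K is roughly 35 µM, so even a tight inhibitor of 500 Da would have to make up about a seventh of your extract to neutralise it. That is unlikely. The enzyme also tolerates 3.75% DMSO, and an eightfold mass excess over the entire extract for an hour should readily destroy an ordinary, unmodified protein.

Carried-over protease could also suppress the biofilm itself and conceal the loss of activity, but your full enzyme-only biofilms rule out an effect of the necessary size. Reading at 492 nm, well off the crystal violet peak near 590 nm, lowers the signal in all wells without changing their order, so a strong inhibition should remain visible.

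If your hypothesis holds, you should predict clearly higher absorbance with proteinase K-treated extract, approaching the vehicle and enzyme-only values, while mock-incubated extract stays low. If both extract groups stay equally low, that counts against an ordinary protein and points towards a small metabolite or a resistant cyclic or modified peptide, which are the kinds of molecule that ethyl acetate more usually recovers.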